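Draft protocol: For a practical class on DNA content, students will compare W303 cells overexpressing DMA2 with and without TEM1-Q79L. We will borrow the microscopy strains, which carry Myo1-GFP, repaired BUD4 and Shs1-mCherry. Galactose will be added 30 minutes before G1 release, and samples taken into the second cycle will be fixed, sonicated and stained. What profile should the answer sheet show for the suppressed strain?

Comments: Casual clumping is the usual worry in yeast cytometry, but your sonication deals with that.

More important is that stocks tailored for one technique are being treated as ordinary in another. Their particular genetic makeup comes along and can decide the result. The wheat line 1AL6, classified by a visibly shortened chromosome, misleads PCR mapping because it retains some supposedly missing DNA, perhaps relocated.

Here the tailoring is the BUD4 repair. Expect failed division, with 4C accumulating, from which students would conclude that the suppressor does nothing. In fact it restores septin clearance and proliferation with either allele, but division by cytometry only with W303's native truncation. The reason is unknown. Revise as follows.

1. Prepare control, defect, suppressor and combined strains with both repaired and native BUD4.
2. Run cytometry and spot assays on all eight, expecting the suppressor to bring back 1C in the truncated background.
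3. Film the repaired strains and the truncated defect and suppressed strains.
4. Have students tabulate clearance, constriction, division and growth by allele.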